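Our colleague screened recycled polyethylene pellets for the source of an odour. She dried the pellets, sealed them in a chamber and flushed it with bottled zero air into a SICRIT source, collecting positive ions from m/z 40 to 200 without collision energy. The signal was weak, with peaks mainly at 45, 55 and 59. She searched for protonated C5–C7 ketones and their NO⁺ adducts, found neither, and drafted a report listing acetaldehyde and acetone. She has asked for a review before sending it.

The usual reading treats each peak as an intact molecule carrying a proton or NO⁺, and that can fail badly in gas this dry. With a few ppm of water, the leading reagent may be m/z 29, probably N₂H⁺, which lies below her scan range. It still transfers a proton, releasing the difference between the proton affinities of the ketone (about 810–840 kJ/mol) and N₂ (494). Those 320–350 kJ/mol can fragment small ketones almost completely, producing what looks like a collision-induced spectrum of MH⁺.

Straight-chain C5–C7 methyl ketones give 45, the C6 and C7 members add 55, and branched isomers can give 59. Her peaks may therefore come from the very compounds she ruled out. The report should wait for these checks.

1. Record a chamber blank from m/z 10. Ions at 29, 30 and 32 indicate dry chemistry, while 37 with 55 indicates water clusters. A peak at 55 alone is ambiguous.
2. Bubble about three quarters of the inlet flow through pure water, equilibrate for at least eight minutes, and remeasure at constant humidity. Look for 87, 101 and 115 and their hydrates. Signal could rise tenfold or more. Take molecular masses and concentrations from this mode.
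3. Return to dry air with unchanged source settings and let the reagent ions settle. Run candidate standards, keeping separate dry and humid references, because the dry fragments can help distinguish isomers.
4. Compare the dry scans with the products of humid-generated MH⁺ in argon, starting near 20 V. Shared major fragments and a weak McLafferty ion at 58 support dissociative protonation.
5. If the reagent's identity matters, pass 29 into CO₂ at zero collision energy. A product at 45 supports N₂H⁺ without excluding some HCO⁺.

This mechanism is inferred from a few ketones and acids on one instrument, so other compound classes in the pellets need their own standards.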